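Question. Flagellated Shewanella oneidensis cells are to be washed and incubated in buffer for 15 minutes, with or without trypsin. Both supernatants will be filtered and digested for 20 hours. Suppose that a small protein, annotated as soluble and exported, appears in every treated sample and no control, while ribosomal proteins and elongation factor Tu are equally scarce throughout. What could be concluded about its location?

Model answer. Lysis caused by the enzyme is the familiar objection, but the cytoplasmic markers are equally low in both treatments.

The harder issue is that one comparison is being asked to separate two things: what the reagent removes from a living cell, and how it changes the release or recovery of everything else. Either can produce a signal confined to the treated sample, so that pattern cannot distinguish them.

In Salmonella, the soluble exported protein FlgM gives just this pattern without following lysis markers. No mechanism has been established, and it is unknown whether Shewanella behaves alike. Nevertheless, the present protein is also thought to be soluble and exported, so declaring it a new surface component could be a misclassification.

The defensible conclusion is that it shows protease-dependent recovery. Being detected only with trypsin does not establish that it is surface-exposed. The matched digestion makes undigested protein an unlikely explanation for the empty controls, but does not show that secretion there was zero. The protein should stay in the secreted class pending independent evidence, such as antibody labelling of intact, untreated cells. To investigate the difference, one could spike intact protein into a control before removing the cells, where poor recovery would point to handling losses. Inactivated trypsin should test the need for cleavage, and immunoblots of pellets and supernatants should follow any release.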